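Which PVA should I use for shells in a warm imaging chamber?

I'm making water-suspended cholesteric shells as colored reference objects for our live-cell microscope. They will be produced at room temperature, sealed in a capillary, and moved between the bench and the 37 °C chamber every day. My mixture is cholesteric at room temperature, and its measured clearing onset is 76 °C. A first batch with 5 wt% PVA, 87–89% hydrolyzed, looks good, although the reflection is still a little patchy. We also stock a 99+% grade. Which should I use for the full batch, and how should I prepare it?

Best answer: Keep the 87–89% grade. It is the more surface-active of the two and works well for shells that stay cholesteric.

The time to switch is when shells must become isotropic and then cool back. With 5 wt% of an 80–89% grade, they can burst within seconds as order returns, and you would want at least 98% hydrolysis. Your chamber is 39 K below the clearing onset, so that transition never happens. You are also well clear of the anchoring change that produces focal conic domains, which with your PVA starts only about 1.5 K below clearing.

I would go ahead like this:

1. Dissolve your usual PVA completely at 5 wt%, and bring the solution to room temperature. Use it as both the inner and the outer aqueous phase.
2. Produce the shells with the liquid crystal in its cholesteric phase, keeping the flow settings that gave you the good first batch.
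3. Leave them to anneal in a closed vial, still cholesteric. Some patchiness is normal in fresh shells because the helices need time to align.
4. Inspect a few in reflection at intervals, and continue annealing until the pattern is uniform and has stopped changing.
5. Seal a small sample in a capillary, count the intact shells, and take it through a normal day in the chamber and back to the bench. Count again as a routine handling check.
6. Load the rest, and record their reference appearance after they have settled at 37 °C, since cholesteric color can depend on temperature.

Be patient at step 3. Melting the shells to isotropic would leave even the survivors with an irregular fan texture that is very slow to reorganize. Ordinary annealing is the route to the even reflection you want, and the 99+% bottle can stay on the shelf.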